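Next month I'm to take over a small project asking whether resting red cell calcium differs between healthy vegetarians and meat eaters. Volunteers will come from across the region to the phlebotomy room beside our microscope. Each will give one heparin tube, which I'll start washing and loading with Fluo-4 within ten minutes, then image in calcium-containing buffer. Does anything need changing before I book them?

The thing I'd watch for with this assay is time in the tube. When healthy blood sits at room temperature in heparin or EDTA, its resting Fluo-4 signal climbs within three days, and it's unclear how much of that is calcium and how much is the dye. For shipped samples, I'd default to citrate-phosphate-dextrose-adenine at 4°C and read within 72 hours. I'd also test that against the same donors' fresh blood, as storage results vary from one lab to another.

Here, though, the volunteers do the traveling. Their blood reaches my bench in ten minutes, so there's no storage period for the rise to develop in. Fresh signals are similar across anticoagulants, which leaves nothing to gain from different tubes, a cold box or a mock shipment.

What remains is ordinary consistency. I'll give everyone the same dye concentration, loading time, equilibration and exposure, mix the two diet groups across imaging days, and space appointments so that no tube waits. I'm keeping heparin and starting the bookings.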